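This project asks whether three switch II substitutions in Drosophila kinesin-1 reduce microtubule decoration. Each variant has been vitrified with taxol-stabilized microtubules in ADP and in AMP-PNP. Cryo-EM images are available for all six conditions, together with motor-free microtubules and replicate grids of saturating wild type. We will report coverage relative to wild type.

Coverage will be judged from real-space averages, because bound heads that wobble weaken the 80 Å layer line and can appear absent. Segments chosen without regard to decoration will be aligned, axially averaged and scaled to tubulin, with defocus and protofilament number matched. Density integrated broadly outside the wall, M, will give C = (M − M_bare)/(M_saturated − M_bare). Variants with substantial density but weak lines will be classed as bound and disordered. Because C is unvalidated, we will check it against the controls and by co-sedimentation in matching nucleotide and buffer.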